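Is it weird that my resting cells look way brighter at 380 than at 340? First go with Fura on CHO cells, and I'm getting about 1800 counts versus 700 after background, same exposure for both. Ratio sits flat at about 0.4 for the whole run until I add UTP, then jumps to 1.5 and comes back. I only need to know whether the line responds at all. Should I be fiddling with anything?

No, that's normal, and I wouldn't fiddle with anything. At resting calcium most of the Fura-2 is unbound, and that form is excited better at 380 nm. Most microscopes also deliver less light at 340 nm, which widens the gap. Your 700 and 1800 counts give a perfectly ordinary resting ratio, and the exact number depends on the optics, so it needn't match anyone else's.

A flat baseline at 0.4, a jump to 1.5 with UTP and a recovery is a clear calcium response. It's also what you'd expect from CHO cells, which have endogenous P2Y receptors that respond to UTP by releasing calcium from stores. The ratio coming back down is normal even if the UTP is still there, because the receptors desensitise, the stores run down and the cells pump the calcium away.

You don't need to calibrate or balance the two channels for a yes or no answer. If you want to turn this into something for your notebook or a lab meeting, a few small things will do it:

- Look at the two raw traces you already have. The 340 signal should rise while the 380 signal falls, which is the signature of Fura-2 binding calcium.
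- On the next coverslip, add the same volume of plain buffer before the UTP. That shows how much, if anything, comes from the addition itself.
- Repeat on two or three fresh coverslips with the same exposures and loading, and note roughly what fraction of cells respond. Fresh cells are better than a second dose, which often gives a smaller peak.

Save a representative trace along with the UTP concentration and the acquisition settings. If you later test another agonist on this line, adding UTP at the end makes a handy positive control, since it shows that the cells were loaded and able to respond. For today's question, you already have the answer: your line responds.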